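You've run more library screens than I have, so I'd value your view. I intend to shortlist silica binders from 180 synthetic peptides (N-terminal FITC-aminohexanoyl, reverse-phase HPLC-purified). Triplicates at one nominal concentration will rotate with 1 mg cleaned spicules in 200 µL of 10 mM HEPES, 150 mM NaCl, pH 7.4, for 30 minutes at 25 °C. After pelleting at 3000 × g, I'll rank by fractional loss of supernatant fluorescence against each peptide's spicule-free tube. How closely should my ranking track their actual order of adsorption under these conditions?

A depletion assay measures the fraction of fluorescent peptide that leaves solution with the pellet. Since each peptide is compared with its own spicule-free tube, differences in brightness divide out, and sticking to the tube is largely accounted for. The HEPES keeps fluorescein's pH response steady, and dense spicules should pellet readily at 3000 × g.

Could preparation quality reorder things? It would take a substantial share of fluorescence coming from something other than the intended peptide, or enough unlabelled material to compete for the surface. But the dye goes on at one defined position during synthesis, and reverse-phase HPLC separates free dye and unlabelled peptide well. As a rough example, a 5% nonbinding fluorescent impurity would turn 60% depletion into 57%. That could swap neighbours, but it wouldn't lift a weak binder to the top.

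So I'd expect your ranking to track the actual adsorption order of these labelled peptides closely under your conditions. Treat differences within the triplicate scatter as ties, especially near zero or complete depletion, and take the top group as your shortlist.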